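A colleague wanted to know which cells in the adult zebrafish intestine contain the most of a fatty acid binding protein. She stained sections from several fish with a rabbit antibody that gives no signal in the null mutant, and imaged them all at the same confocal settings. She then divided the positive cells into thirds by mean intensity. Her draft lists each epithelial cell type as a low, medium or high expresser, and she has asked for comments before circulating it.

Confirm the ranking with a second antibody before calling any cell type a low expresser. The mutant shows that the signal comes from the right protein, but it cannot show that the protein is detected equally well everywhere. Two specific antibodies can mark the same cells while one type looks faint with the first and bright with the second. Fixation or binding partners might hide an epitope in that type. This would happen in every fish, so more animals, normalization and division into thirds would all preserve the error.

I suggest the following work.

1. Co-stain sections from several fish with an antibody from another host, preferably against a different epitope. Titrate both, include each alone to detect competition, and swap fluorophores to exclude channel effects.
2. Outline cells using an independent membrane marker. Record the background-subtracted mean intensities, A and B, for each cell.
3. For cells clearly above background, compute d = log2(A/median A) − log2(B/median B), with medians taken within each field. Plot d against cell type and size, and estimate confidence intervals with fish as replicates. A gap of one unit between types is a twofold disagreement about their relative levels. Good overall correlation can conceal a rare discordant type.
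4. Form the thirds separately for each antibody, cross-tabulate them and repeat the comparison. Keep differences that run the same way with both and are large relative to the disagreement.
5. Where the antibodies conflict, neither average them nor choose the brighter one. Turn to an endogenous tag or mass spectrometry of sorted cells. Transcript counts give only indirect support.

These are reasoned precautions, and how often antibodies disagree is unknown. Even agreement would not prove that intensity is proportional to concentration. For now, the draft should name the reagent, describe cells as "less intensely labeled with this antibody," and say that detection could explain the difference.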